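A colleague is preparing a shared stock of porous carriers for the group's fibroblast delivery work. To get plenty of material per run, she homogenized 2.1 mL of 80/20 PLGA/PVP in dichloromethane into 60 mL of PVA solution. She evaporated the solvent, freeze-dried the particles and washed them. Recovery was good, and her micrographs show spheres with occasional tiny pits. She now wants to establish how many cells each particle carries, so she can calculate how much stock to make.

Remake the carriers with 1.2 mL of oil per 60 mL bath before calculating the stock. Her present ratio is 3.5% v/v, and any loading figure from that batch would describe nearly nonporous particles.

Adding oil is a natural way to raise output, but an 80/20 blend develops micron-scale pores only around 2–2.5%. From 3%, little porosity remains. Retreating below the bath's dichloromethane saturation, estimated at 1–1.5%, also misses the target, as 1% gives submicron pores. Droplets may need to harden slowly enough for PVP domains to grow yet quickly enough to retain them, although that explanation is untested.

The revised preparation should run as follows.

1. She should make a dichloromethane solution containing 160 g/L PLGA (85:15, 0.6 dL/g) and 40 g/L PVP (about 3.5 kDa).
2. Four 60 mL baths of 0.5% w/v PVA should receive 0.9, 1.2, 1.5 and 1.8 mL respectively, each with one minute of homogenization at 10,000–13,000 rpm. The window rests on little evidence, so this check matters.
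3. Each batch needs overnight evaporation at room temperature, freeze-drying, washing and sieving to 40–100 µm.
4. She should size the pores on several particles by SEM and look for residual PVP by FTIR.
5. With 2% confirmed and held constant, she can enlarge pores from several microns at 70/30 PLGA/PVP to ten or more at 40/60.
6. An optional etch uses 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, ending with fiftyfold dilution in water. Cores may not survive five minutes, and etching cannot be relied on to correct the ratio.
7. She can then seed fibroblasts and divide the total cells required by the mean count per particle.

For more material, she should pool repeat batches. Different mixing, evaporation, concentration or polymer grade would call for another ratio check.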